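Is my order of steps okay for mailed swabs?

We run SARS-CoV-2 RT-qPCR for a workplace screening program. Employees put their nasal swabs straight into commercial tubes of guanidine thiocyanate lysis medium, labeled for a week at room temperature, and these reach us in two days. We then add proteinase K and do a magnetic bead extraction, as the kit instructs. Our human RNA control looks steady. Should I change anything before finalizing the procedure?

Nasal fluid carries RNases, which can destroy viral RNA in transit whenever the collection liquid leaves them active. That is a concern with water, saline or Hanks-based medium. In those cases, enzyme added at the laboratory comes too late to protect the sample. A useful remedy is to collect into water prefilled with 0.4 mg/mL proteinase K, which keeps for roughly two weeks and lets you heat the tube before opening it.

Your swabs, however, go directly into guanidine thiocyanate. It denatures RNases from the moment of collection, and your two-day journey is well within the product's stated limit. There is no unprotected interval for earlier enzyme to cover.

Finalize the procedure as written. Check the collection date, add proteinase K at the step the kit specifies, purify on the beads and run your normal controls. Follow the manufacturer's handling and inactivation instructions. Do keep the extraction, since guanidine inhibits RT-qPCR, and keep bleach away from these tubes and their waste, because the mixture releases toxic gas.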